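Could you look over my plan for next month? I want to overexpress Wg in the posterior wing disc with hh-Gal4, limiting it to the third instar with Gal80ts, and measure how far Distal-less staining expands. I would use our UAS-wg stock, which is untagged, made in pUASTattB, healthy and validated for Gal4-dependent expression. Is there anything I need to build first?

No, you have what you need. Untagged Wg in pUASTattB can kill injected animals without Gal4 while a line is being made, although this troubles some labs and spares others. For a new line, I would choose pJFRC81-Insulated-GGA at ZH-86Fb and check survival against a harmless insert. Your stock is already established and working, so nothing has to survive an injection. Cross it to the driver at 18°C, shift to 29°C for induction, and stain it alongside driver-only and UAS-only controls given the same shift.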